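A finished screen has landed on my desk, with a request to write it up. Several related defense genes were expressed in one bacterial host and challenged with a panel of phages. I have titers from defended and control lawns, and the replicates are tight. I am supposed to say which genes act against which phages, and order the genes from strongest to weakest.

First I need phage multiplication measured in liquid across the whole panel. Tight replicates tell me that the counts repeat, but a gene could reduce the progeny of every infection and still leave those counts unchanged. I cannot yet call anything weak or negative.

I will use identically induced exponential cultures at equal density, after checking that the genes do not slow growth. Each gets 0.001 to 0.01 phage per cell, and plain medium gets the same dose as my input reference. A pilot will set the harvest, probably near three hours, when the control has gained at least a hundredfold without leveling off. I will titer cell-free samples on a defense-free host. With R as final over input titer, protection is log10(control R / defense R), and I want its mean and uncertainty from at least three biological replicates.

I will rank genes within each phage and show the plating beside the liquid values. The support for liquid performing better comes from just one gene family, so I should see whether it holds for ours.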